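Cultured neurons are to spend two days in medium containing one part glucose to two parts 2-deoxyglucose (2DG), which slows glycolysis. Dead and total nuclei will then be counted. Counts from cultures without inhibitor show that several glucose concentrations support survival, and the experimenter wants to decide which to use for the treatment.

Glucose, G, competes with 2DG, D, for uptake. With respective half-saturation constants Km and Ki, flux is v = Vmax × G/(Km + G + Km × D/Ki). Substituting D = 2G gives v = Vmax/(Km/G + 1 + 2Km/Ki).

Because transporter Km is millimolar, Km/G matters: diluting both sugars lowers flux despite the unchanged ratio. Glucose that suffices alone may therefore fail with 2DG. This explanation for increased death at lower concentrations is untested, so measure survival directly. Titrate downward from 10 mM glucose/20 mM 2DG against matched glucose-plus-mannitol controls, and choose a mixture without excess death.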